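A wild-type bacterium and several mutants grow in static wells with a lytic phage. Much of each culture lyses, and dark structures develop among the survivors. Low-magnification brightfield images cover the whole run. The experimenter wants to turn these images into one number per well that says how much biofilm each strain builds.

Start with what darkens a pixel. Packed cells scatter light whether or not matrix holds them together. After lysis, matrix-deficient strains can form large aggregates that wild type lacks, possibly because released polymers push cells together. Counting everything darker than background therefore gives S = B + A, where B is matrix-dependent biofilm and A is aggregate signal.

If A is negligible in wild type, the measured ratio is (B_mutant + A_mutant) / B_wild-type. Since A may supply most of a mutant's signal, a real defect can shrink, vanish, or even reverse.

To recognize A, you need wells with lysis but with B = 0. Blanks and phage-free cultures lack the lysis, and regulatory mutants may retain matrix. The procedure follows from this requirement.

1. Grow a strain lacking essential matrix synthesis genes, with and without phage, throughout the experiment. Redundant matrices may require several deletions.
2. Invert the images, normalize local contrast, apply a Gaussian blur, use one fixed threshold, and median-filter the mask.
3. Compare connected objects in infected matrix-null wells with wild-type colonies over time. If the aggregates are larger, place a maximum area c between the two groups.
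4. In every well, estimate B as the sum of inverted intensity within objects of area at most c. Report the excluded objects separately.
5. In held-out wells, confirm that the infected null scores near zero while merged wild-type colonies and small mutant colonies survive. Repeat at nearby values of c.
6. Verify the ranking with a matrix stain or reporter, because a filter chosen to remove mutant objects cannot prove a defect.

The derivation assumes discrete colonies smaller than the aggregates. For confluent films or overlapping sizes, label the matrix instead. For very large genuine communities, also skip local normalization: fit a Gaussian mixture to the intensities, subtract the lowest component mean, and apply a fixed threshold. Evidence is limited to one species and one phage, so let your null show whether A matters.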